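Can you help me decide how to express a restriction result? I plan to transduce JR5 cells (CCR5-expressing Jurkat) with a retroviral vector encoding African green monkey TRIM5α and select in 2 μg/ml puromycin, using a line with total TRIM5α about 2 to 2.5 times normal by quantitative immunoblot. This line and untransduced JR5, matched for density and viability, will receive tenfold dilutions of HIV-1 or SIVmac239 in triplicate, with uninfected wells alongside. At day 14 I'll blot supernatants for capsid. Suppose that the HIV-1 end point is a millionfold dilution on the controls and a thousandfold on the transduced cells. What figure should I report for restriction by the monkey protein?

The arithmetic is a millionfold divided by a thousandfold, so the transduced cells need about a thousand times more HIV-1 to establish a detectable infection. Before crediting that to the monkey protein, I want to consider whether simply having extra TRIM5α could do it. Heavy overexpression can exaggerate weak restriction or disturb cells, but here the total is only 2 to 2.5 times normal, so the added protein is roughly comparable to the endogenous amount. Human TRIM5α restricts HIV-1 weakly, and doubling it would hardly cost three logs. African green monkey TRIM5α, by contrast, is known to recognize the HIV-1 capsid. It can also restrict SIVmac, so reduced SIVmac239 growth would not imply a nonspecific effect.

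I also wonder whether transduction and selection could have produced a less permissive line, since the comparator is untransduced. That would take something like a major loss of CD4 or coreceptor, or badly impaired growth. Matched density and viability argue against sick cells, and puromycin selection gives no particular reason to expect receptor loss. Flow cytometry or an empty-vector line would tighten the attribution, but I wouldn't expect either to change it.

Then there is what the number measures. Fourteen days allows several rounds of replication, so the end point reflects both initial infection and spread to detectable capsid levels. That makes it a valid measure of restricted replication, though not a per-cycle value. Tenfold steps also limit its precision to somewhere around half a log to a log.

I would report approximately 1,000-fold restriction, worded as "a roughly 3 log₁₀ reduction in HIV-1 end-point titre at day 14 in JR5 cells expressing African green monkey TRIM5α, relative to untransduced JR5." I'd give both end points and the expression level alongside it, and calculate SIVmac239 separately against its own control titre.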